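Groups can differ on a score simply because they differ in an incidental trait that contributes to it. Disease genes, for example, appear to occupy special positions in interaction networks. Part of that usually comes from the biological functions they concentrate in, so comparing them with randomly chosen genes overstates what is specific to disease.

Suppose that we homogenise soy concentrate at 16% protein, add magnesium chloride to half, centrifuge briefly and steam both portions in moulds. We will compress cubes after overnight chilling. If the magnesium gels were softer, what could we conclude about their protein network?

Compression registers holes as well as the material around them, so unequal porosity can imitate unequal strength.

| Genes | Gels |
|---|---|
| Connection score | Hardness |
| Link to disease | Network strength |
| Biological function | Void content |

In pea and lentil concentrates, calcium can form a weak gel that retains air through brief spinning. Pressure shrinks the bubbles, but heat coarsens them, probably lowering hardness. For soy with magnesium this is only a suspicion, but it could make a sound network seem weakened.

Check by photographing cut sections and measuring both gels' storage modulus at 1 rad/s in the linear range. More voids with an unchanged modulus would favour defects. A lower modulus without visible voids would favour a weaker network.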